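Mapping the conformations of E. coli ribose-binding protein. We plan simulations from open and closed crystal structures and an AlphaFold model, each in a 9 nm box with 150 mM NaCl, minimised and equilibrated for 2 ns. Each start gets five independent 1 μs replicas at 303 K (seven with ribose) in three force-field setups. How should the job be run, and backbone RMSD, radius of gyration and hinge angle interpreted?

Let's start with what our numbers respond to. RMSD measures departure from one reference, so opening, twisting and local fraying can look alike. Radius of gyration measures overall spread, and should change by only roughly 0.1 nm on opening. Hinge angle is more direct, but misses twist.

What else could move them? A full-length AlphaFold model includes the 25-residue signal peptide, whose flailing could outweigh the opening signal and reach a periodic image. We avoid that by using the same mature 271-residue sequence throughout. The open protein is then roughly 7 nm long, leaving about 2 nm between images in a 9 nm cube, adequate for usual cutoffs.

Now suppose ribose did nothing. Closed starts could still stay closed simply by remembering their origin. A microsecond should allow substantial hinge motion, especially without ligand, but may contain few complete ribose-bound transitions. Our evidence must therefore be a difference between bound and empty runs from the same start. We also track pocket contacts, since a run that loses ribose no longer represents the bound state.

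So we can proceed with matched sequences and protonation, placing β-D-ribopyranose in its crystallographic site with compatible parameters. We run independent GPU jobs with fresh velocities at 303 K and 1 bar, using particle-mesh Ewald, 2 fs steps and checkpoints, and discard early relaxation beyond the 2 ns. After making molecules whole, we calculate RMSD against both crystals and within each domain, and plot a consistently defined hinge angle against twist. Stable domains with rising angle, radius and closed-reference RMSD mean opening. We expect empty protein to favour open states and ribose to favour closed ones. We report equilibrium populations, separately for each force field, only where different starts converge with repeated crossings.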